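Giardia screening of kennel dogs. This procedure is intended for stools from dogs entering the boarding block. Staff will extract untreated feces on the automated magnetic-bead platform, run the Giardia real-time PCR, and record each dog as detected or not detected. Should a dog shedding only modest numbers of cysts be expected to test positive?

It could be missed. Inhibitors can delay Cryptosporidium PCR about six cycles in direct Maelstrom 4800 cat extracts, so check that risk in dogs.

1. Spike negative extracts and water equally with target, because delays above three cycles reveal strong inhibition.
2. If it is strong, pair 100 mg aliquots. In a fume hood, mix one with 1 mL of 2:1 chloroform:methanol, spin, discard the liquids and dry. Extract both. In cats, this typically regains three to four cycles.
3. Include unspiked known positives, since spikes cannot show DNA loss.
4. Adopt washing if delays fall and every positive amplifies at least as early. Keep spiking negatives, because inhibition can persist.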